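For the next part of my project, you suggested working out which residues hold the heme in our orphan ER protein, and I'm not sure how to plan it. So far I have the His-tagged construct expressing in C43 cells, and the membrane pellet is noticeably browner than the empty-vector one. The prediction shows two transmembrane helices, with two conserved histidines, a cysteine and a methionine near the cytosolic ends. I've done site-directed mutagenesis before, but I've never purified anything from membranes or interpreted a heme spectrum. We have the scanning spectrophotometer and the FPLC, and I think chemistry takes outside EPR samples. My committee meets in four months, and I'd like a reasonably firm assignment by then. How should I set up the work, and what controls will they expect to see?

I'd combine mutagenesis with spectra of purified protein, since losing heme alone could just mean misfolding.

- In month one, make all four alanine mutants, the double histidine mutant and a nearby nonconserved control. Establish purification with wild type, adding 0.5 mM ALA at induction. Pellet membranes at 100,000 g, solubilize for an hour in 1% DDM, then run nickel and gel filtration in 0.03%. Remove all imidazole, which binds heme. Detergent may disrupt cysteine ligation and hide a mutation's effect, so also purify some wild type in fresh Triton X-100 (1% to solubilize, then 0.1%, ignoring A280 because Triton absorbs there). If the spectra differ, report both and purify the mutants in whichever keeps wild type six-coordinate.
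- In month two, scan oxidized and dithionite-reduced samples from 250 to 750 nm. Measure heme per protein by pyridine hemochrome and BCA.
- In month three, run EPR on wild type and informative mutants, leaving month four for repeats. Book now, ask about helium cooling, and expect to need 250 µL at 100 to 200 µM heme.

A ferric Soret near 413 nm with a sharp reduced band near 560 suggests bis-His or His/Met, and a weak ferric band near 695 favors methionine. Cysteine typically gives a Soret near 420 to 425, or 385 if five-coordinate. Two cysteines give peaks near 370 and 450.

Your committee will expect an empty-vector purification, three independent preps, and comparable expression and gel filtration profiles. Check oligomeric state too, since two subunits can share one heme. If loading is poor, compare hemin titrations. Keep mutants that stay brown, because another ligand can substitute.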